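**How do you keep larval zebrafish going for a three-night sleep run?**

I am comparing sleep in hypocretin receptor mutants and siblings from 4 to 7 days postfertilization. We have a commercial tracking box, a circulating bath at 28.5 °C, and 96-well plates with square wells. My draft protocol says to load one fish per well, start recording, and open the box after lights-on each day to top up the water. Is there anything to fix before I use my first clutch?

**Best answer**

Drop the top-ups and cover the plate with the optical adhesive film used for qPCR. If an open well loses a fifth of its water, its salts become a quarter more concentrated. Your morning visit would undo that in seconds, while also disturbing the fish you are timing.

Cutting off the air sounds alarming, but experience at these ages shows no evident harm. Activity is said to stay robust for longer, although there is no figure for the gain or direct test that salinity causes it.

On the evening of day 4, fill each well to the brim, about 650 µL. Wipe the rims dry, apply the film from one edge, and press around every well. Some will trap bubbles that can fool the tracker, so note and exclude them. A practice plate will tell you how many extra fish to load.

Set thresholds with the film in place, under both light and darkness, then leave the box shut. At the end, inspect the fish and exclude new bubbles or leaks. Your controls should still show a strong daytime peak on day 7.

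If you later need to add drugs during recording, use open plates and daily refills for every group.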